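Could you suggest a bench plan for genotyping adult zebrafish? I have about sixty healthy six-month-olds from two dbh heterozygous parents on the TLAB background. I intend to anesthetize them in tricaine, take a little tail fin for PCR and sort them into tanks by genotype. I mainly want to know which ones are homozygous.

With two carrier parents, about fifteen of those healthy fish should be homozygotes, and that affects your anesthetic. Such adults often die after clipping at the customary 0.16 mg/ml tricaine but survive 0.08 mg/ml, though this rests on informal experience. Start everyone at 0.08, with short exposures and gentle handling. Check that each fish is unresponsive before cutting, since siblings may or may not go deep enough. Write down depth, time in the bath, recovery and deaths, and compare genotypes after PCR. Keep this dose if anesthesia holds and homozygotes live. If either fails, pause for veterinary advice.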